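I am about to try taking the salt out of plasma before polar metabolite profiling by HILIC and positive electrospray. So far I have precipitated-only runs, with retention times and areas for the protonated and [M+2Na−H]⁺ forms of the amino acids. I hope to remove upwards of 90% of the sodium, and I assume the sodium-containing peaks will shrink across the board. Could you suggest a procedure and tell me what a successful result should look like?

Success may well include bigger [M+2Na−H]⁺ peaks. Besides supplying adducts, the sodium band nearly shuts down ionization at its apex and hinders it along its tail. Since adduct area ∝ recovery × ionization efficiency × adduct fraction, better ionization can outweigh a smaller adduct share.

Start by extracting m/z 226.95, a sodium formate cluster, from your existing runs. Mark polar amino acids eluting after it as likely to rise. Mark only the earliest, least polar ones (phenylalanine, leucine and tryptophan) as likely to fall, and allow for no change in valine. Treat this as a forecast to verify, since it rests on sparse evidence and a plausible but unconfirmed mechanism.

At the bench, add 300 µL of cold acetonitrile to 100 µL of plasma. Put the supernatant through a conditioned 30 mg mixed-mode strong cation exchange cartridge and keep what runs through. Follow with 500 µL of methanol and then 500 µL of 1:1 methanol and water, both with 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which washes the sodium back in. Dry the three portions together and reconstitute in 100 µL of 90% acetonitrile.

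Next, run matched precipitated-only extracts alongside. Confirm that the cluster has dropped, and compare absolute areas for each ion form separately. Many protonated peaks should grow, some severalfold.

To see which effect wins, infuse labelled analytes after the column while injecting either extract or solvent. Graph 100 × (extract signal / blank signal) − 100 against time for each ion, and compare the negative dips where your analytes elute. Then test eight spike levels, accepting an ion only if at least five read within ±15% of nominal, as adduct responses can flatten.

Finally, run an extraction blank, because cartridge plasticizers can suppress early peaks. Expect to lose nearly all choline and thiamine and some arginine. In samples with a narrower sodium band, such as cell extracts, cleanup may help only the compounds that co-elute with sodium.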